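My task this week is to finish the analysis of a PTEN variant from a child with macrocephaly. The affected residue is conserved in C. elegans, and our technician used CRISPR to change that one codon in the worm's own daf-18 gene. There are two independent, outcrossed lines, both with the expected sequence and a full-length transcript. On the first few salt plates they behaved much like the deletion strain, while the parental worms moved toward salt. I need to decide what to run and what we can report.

Before trusting a null-like result, I should ask whether the way the strain was built could explain it. That can happen when a human cDNA replaces the worm reading frame between the native promoter and 3′ UTR. Even normal PTEN may then be transcribed without rescuing, and I would rebuild with GFP::T2A, the unc-54 3′ UTR and the selection cassette left in.

Our lines, however, contain no human cDNA. They have the worm gene, with its introns and regulatory sequences, altered at one codon. The parental strain already shows that this arrangement functions. There is no reason to rebuild, and I can do the ordinary mutant comparison.

1. I will grow the parent, both edited lines and the deletion strain side by side to obtain well-fed adults of the same age.

2. The evening before testing, I will set a 50 mM NaCl plug on each assay plate to establish the gradient, and have someone code the strain labels.

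3. I will test all four strains in one session, with several plates each, 100–200 animals per plate and a 40-minute run.

4. I will count the salt zone as A and the control zone as B, then calculate (A−B)/(A+B). My sample size is the number of plates. I will also check that the animals leave the starting point, so that poor movement isn't mistaken for altered preference.

5. I will repeat on other days and compare each edited line with the parent, using the deletion as the benchmark for complete loss.

If both lines remain near the deletion and well outside the parent's spread, I will report that the substitution impairs daf-18 function in salt chemotaxis. Agreement between independent lines makes a stray mutation unlikely. That would support a damaging effect in human PTEN, with the usual qualification that I tested the worm protein.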